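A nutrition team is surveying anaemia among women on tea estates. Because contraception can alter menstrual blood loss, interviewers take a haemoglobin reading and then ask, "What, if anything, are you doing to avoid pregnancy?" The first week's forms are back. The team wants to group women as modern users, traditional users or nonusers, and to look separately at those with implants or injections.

1. Most analysts would group the answers as given. What would they miss?

They could miss substantial modern use. Naming implants and injectables doubles their reported use in some settings.

2. What should interviewers do?

They should describe every unmentioned method to every woman, ask about past-month use and record prompted answers separately.

3. Which group should grow more?

Expect modern users to, when women are classified by their most effective method. Counting every method, modern gains can still rival traditional ones. Evidence is mixed, so check both tallies in a pilot.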